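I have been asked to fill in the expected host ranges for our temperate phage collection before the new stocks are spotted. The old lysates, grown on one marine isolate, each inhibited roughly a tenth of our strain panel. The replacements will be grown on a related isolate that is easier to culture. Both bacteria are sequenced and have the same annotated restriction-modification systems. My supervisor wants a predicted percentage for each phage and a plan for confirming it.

My first impulse is to copy the old percentages across. But each describes a phage together with the strain that last produced it, and we are changing that strain. Spot-test range can move severalfold, even from about 10% to 70% of a panel, with no change in the phage genome.

Do the matching annotations help me? They don't show which methylases are active. Host-dependent methylation could protect the DNA from restriction, and ordinary sequencing would miss it.

So I'll look for other phages we have grown on both isolates, since one host may generally give broader stocks. If there are none, I'll give a wide interval, from below the old value to well over half the panel. Evidence for shifts that large is limited, and some phages may stay narrow, especially if the resistant strains lack their receptor. I can't apply a fixed multiplier.

To find out, I'll grow each plaque-purified phage on both isolates and record each combination separately. I'll spot the stocks side by side at equal titre in triplicate, scoring zones as clear, turbid or absent. For each pair I'll calculate Dice similarity, 2c/(a+b), where a and b count the strains each stock inhibits and c counts those shared. I'll attribute differences to genotype only between stocks from the same host.

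Where paired stocks differ, I'll retest after CsCl purification to exclude soluble inhibitors, and sequence both for mutations and contaminating prophages. Clean results would still not make them interchangeable.

Concentrated spots can clear without replication, so I also need dilutions and efficiency of plating, the titre on the test strain divided by that on a common reference. Then I'll passage each stock through the other host. If the range follows the latest host, the effect is reversible and non-genetic. I won't credit methylation until I've compared modifications in native phage DNA.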